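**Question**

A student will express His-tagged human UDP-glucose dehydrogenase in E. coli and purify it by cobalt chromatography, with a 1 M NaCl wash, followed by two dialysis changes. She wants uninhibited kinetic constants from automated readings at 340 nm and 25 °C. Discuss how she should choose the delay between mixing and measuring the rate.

**Model answer**

Any choice assumes that washing leaves the protein empty. A tightly held ligand can persist, however, so that a supposedly untreated sample is already treated. Likewise, the human channel TRPM2 stays inactive after an ordinary calcium-free wash, probably because it clings to the remaining traces.

This enzyme retains its host's UDP-4-keto-xylose, an inhibitor that withstands salt and dialysis. She would see a lag, schedule around it as though it were intrinsic, and still obtain inflated Km values.

She should first wash the resin-bound enzyme with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, omitting glycerol, until the 260 nm peak ends. A boiled, cleared sample of dialysed protein should then lack nucleotide absorbance at 262 nm. Stripped enzyme should have no lag, so she can read promptly, before 10% of the substrate disappears.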